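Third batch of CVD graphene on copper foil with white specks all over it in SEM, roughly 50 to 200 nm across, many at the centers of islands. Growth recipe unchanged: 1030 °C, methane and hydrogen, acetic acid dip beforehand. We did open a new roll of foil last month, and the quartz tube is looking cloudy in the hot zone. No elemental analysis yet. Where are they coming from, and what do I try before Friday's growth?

My best bet is silicon oxide from the quartz tube. Copper vapor attacks and devitrifies hot quartz, hence the cloudiness, and hydrogen helps carry silicon to the foil as volatile SiO. Specks at island centers were probably there early and seeded growth. The next suspect is the new roll, since acetic acid removes copper oxide but leaves many coatings and rolling contaminants. Copper oxide formed after unloading is less likely to favor island centers.

Run EDS at about 5 kV on several large specks and the copper beside them, plus some unheated new foil. Silicon and oxygen appearing only after growth implicate the tube, while calcium, chromium or aluminum point to the foil. If you have any old foil, grow on both side by side. Specks on both suggest the tube.

For Friday, fit a clean tube and bake it empty under growth conditions. If there is no spare, put the foil inside a clean, prebaked alumina sleeve. Rinse the foil in acetone and isopropanol, then electropolish in concentrated phosphoric acid at about 2 V for a minute or two and rinse thoroughly with deionized water. Around 30 to 60 seconds in 5% nitric acid is a simpler, rougher alternative.

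Cleaner foil nucleates fewer islands, so you may need a longer growth for full coverage.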